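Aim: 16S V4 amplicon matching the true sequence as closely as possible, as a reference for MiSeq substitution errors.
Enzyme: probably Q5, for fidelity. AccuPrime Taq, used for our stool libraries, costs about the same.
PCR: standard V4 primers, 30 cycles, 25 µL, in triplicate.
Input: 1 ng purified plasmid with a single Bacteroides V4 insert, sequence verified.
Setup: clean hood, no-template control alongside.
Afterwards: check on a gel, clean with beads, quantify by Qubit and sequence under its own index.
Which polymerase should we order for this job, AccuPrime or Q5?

Any substitution introduced during PCR will be counted against the MiSeq, so the enzyme sets a floor under this measurement. AccuPrime Taq would make sense if the goal were to reproduce the total error in the stool libraries. Here the goal is a faithful molecule, and Q5 makes far fewer substitutions.

What else does its proofreading activity do? It can trim and rewrite mismatched primer ends, which may alter how different taxa amplify in a mixture. With one template, there is no community composition to distort. Degenerate primer positions reflect the oligonucleotides anyway, and primer sequence is not part of the V4 region normally scored. Q5 also stalls at uracil, but standard V4 primers and purified plasmid give it no such obstacle.

Could the plasmid preparation bring another template? Residual E. coli DNA would carry amplifiable 16S genes that the no-template control could not reveal. However, 1 ng of a typical plasmid contains a few hundred million copies, while even one per cent host DNA by mass would contribute only tens of thousands. Those rare reads would also differ from Bacteroides at many positions, so they would not resemble isolated miscalls. The same excess swamps reagent contamination, and chimeras between identical inserts recreate the same sequence.

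Thirty cycles is more than this input needs. The reaction will plateau after a dozen or so effective doublings, though, which limits the accumulation of copying errors. Further heating can deaminate some cytosines, but that contribution should be small beside MiSeq error, and Q5's poor copying of uracil restricts its propagation.

The later handling adds little. The gel is only a check, so the sequenced material avoids ultraviolet exposure. Beads leave the bases unchanged, and Qubit dye touches only an aliquot. Reads misassigned from other indices would mostly be recognisable as different sequences.

None of these side effects offsets the gain in fidelity, and price does not separate the enzymes. Order Q5 and run the protocol as written.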